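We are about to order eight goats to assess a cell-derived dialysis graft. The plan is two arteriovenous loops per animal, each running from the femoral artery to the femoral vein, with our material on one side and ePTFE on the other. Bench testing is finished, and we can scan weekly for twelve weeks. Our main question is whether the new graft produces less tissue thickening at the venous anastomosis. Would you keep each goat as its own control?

Yes, keep the paired design. The reason to limit a goat to one shunt arises with carotid-to-jugular grafts, where either material can narrow the outflow and involvement of both sides can leave the brain edematous. Your loops empty into the femoral veins, so the head keeps its normal drainage.

Randomly choose four goats to receive the new material in the left leg, and give it to the other four in the right. Match loop length, diameter and anastomotic technique. At each weekly scan, record flow and the narrowest outflow diameter, and inspect the legs for swelling, lameness, poor perfusion and wound trouble under your normal veterinary endpoints.

At twelve weeks, section each venous anastomosis at matching positions and measure neointimal thickness. Calculate the difference between materials for each goat, then report the average with a paired confidence interval. Include all sixteen grafts when reporting patency.

Experience with goat shunts is limited and differs among laboratories, so check how your first animals tolerate the loops before operating on the rest.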